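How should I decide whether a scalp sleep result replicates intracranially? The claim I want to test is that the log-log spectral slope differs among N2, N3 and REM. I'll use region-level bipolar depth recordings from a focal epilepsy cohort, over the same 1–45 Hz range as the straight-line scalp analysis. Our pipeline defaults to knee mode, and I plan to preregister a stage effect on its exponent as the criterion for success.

Intracranial sleep spectra come from activity whose power falls gently at low frequencies and more steeply beyond a bend. A straight line blends those portions, and gets steeper if the bend moves down. Knee mode gives the bend a separate parameter, and in your kind of data its exponent is nearly the same in N2, N3 and REM.

Your criterion could therefore declare a failed replication simply because you changed models. Test the scalp claim with the matching quantity by fitting log10 P(f) = b − χ·log10 f. That exponent does separate the three stages intracranially.

Keep the knee fit, b − log10(k + f^χ), as a second analysis, and compare stages there by knee frequency, k^(1/χ). Expect it to be lowest in N3. Treat it as a description of shape unless BIC supports the knee model, the spectra level off below the bend, and the slopes well above it match across stages.

Preregister the fixed-mode exponent as your replication criterion, and commit to reporting knee frequency with both exponents next to it.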